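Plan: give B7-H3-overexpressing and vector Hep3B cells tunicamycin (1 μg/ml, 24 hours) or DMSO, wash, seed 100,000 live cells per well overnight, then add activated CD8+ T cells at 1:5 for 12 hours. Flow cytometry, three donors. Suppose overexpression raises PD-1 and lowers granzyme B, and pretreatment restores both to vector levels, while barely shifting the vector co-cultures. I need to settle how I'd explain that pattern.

My first question is whether tunicamycin just leaves fewer healthy tumour cells to suppress the T cells. It does cause ER stress, but I am washing it out and seeding equal numbers of live cells. Delayed death or drug carryover large enough to erase the phenotype should also shift the vector co-cultures, and those barely move. Toxicity would have to be both substantial and selective for the overexpressing line. Extra secretory load makes that conceivable, but landing both markers at vector levels is more simply explained by removing B7-H3's contribution. A tumour cell count at the end of co-culture would check this cheaply.

Next I wonder how specific I can be, since tunicamycin blocks N-glycosylation of all newly made glycoproteins. The vector comparison ties the effect to B7-H3 overexpression, and B7-H3 is heavily N-glycosylated, so it is the likeliest target, though a glycosylated partner could contribute. Unglycosylated B7-H3 may also be degraded or fail to reach the surface, so I cannot say that the glycans themselves engage T cells.

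I would explain the pattern as B7-H3 promoting a suppressed CD8+ phenotype, with higher PD-1 and lower granzyme B, in a way that depends on N-glycosylation, most likely its own. Tunicamycin removes that effect by depleting mature, functional B7-H3, and vector cells have little such suppression to lose. I would support this with a band-shift blot and surface staining at the time of co-culture, and use a glycosylation-site mutant to assign the requirement to B7-H3 itself.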